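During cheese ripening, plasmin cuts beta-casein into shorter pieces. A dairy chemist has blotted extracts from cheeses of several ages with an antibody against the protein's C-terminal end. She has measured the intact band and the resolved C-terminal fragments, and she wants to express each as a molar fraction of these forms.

A band's intensity is I = rn, where n counts molecules and r is signal per molecule. Signal fractions therefore equal molar fractions only when all forms share one r. A common epitope does not guarantee that, although how often responses differ is unknown.

Finding r requires an antibody-free measurement. Coomassie intensity C roughly follows mass, so n is proportional to C/M, with M calculated from sequence. Staining and blotting equal loads of digested pure casein, within linear ranges, gives r = WM/C, where W is the reference blot intensity.

Provided these factors hold in spiked, denatured cheese extract, each molar fraction is approximately (I/r)/Σ(I/r).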